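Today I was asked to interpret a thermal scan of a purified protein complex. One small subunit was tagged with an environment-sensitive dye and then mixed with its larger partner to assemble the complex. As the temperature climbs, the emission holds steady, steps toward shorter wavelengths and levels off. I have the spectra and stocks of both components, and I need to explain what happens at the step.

Most people would start by equating bluer emission with burial in unfolded protein. I cannot assume that, because a departing subunit gives the dye its own environment. AEDANS on myosin's essential light chain can become bluer simply through release as the regulatory domain melts.

I will measure my tagged subunit free and bound before heating, then scan it alone. A bluer free form with no step of its own points to release. Matching spectra would mean release alone cannot account for the change. I will make the assignment after that comparison.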